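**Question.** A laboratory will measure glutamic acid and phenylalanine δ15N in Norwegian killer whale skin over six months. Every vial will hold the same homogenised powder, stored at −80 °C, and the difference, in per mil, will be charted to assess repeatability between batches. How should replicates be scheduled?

**Model answer.** Deterioration is no real concern at that temperature. The amino acid pair is one commonly converted to trophic position (TP), and conversions mislead when their constants don't suit the organism. This one puts killer whales about two levels low.

A dietary project on this skin would therefore use proline, TP = 1 + (Pro − Phe − 3.1)/4.5, checking known diets first because labs' results vary and species can be misranked. It would stay within one population and tissue, preferring profile clustering to threonine for fine differences.

Here, however, nothing is converted and no diet is inferred. Every vial has the same true difference. Keep the pair, prepare three vials independently per batch, spread them through the run, and estimate within-batch and between-batch variance as usual.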